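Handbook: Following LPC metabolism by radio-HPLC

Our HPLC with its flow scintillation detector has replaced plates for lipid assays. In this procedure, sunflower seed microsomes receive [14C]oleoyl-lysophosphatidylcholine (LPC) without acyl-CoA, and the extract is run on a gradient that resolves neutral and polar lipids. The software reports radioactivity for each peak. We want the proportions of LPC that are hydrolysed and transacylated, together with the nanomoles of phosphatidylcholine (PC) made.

1. Measure the microsomes' own LPC, and add the same amount or slightly less. A large excess can make free fatty acid the main product and hide transacylation, whatever detector you use. Quantify isolated LPC as methyl esters by gas chromatography with an internal standard. Call the endogenous nmol per tube E and the added nmol A.

2. Strengthen weak peaks with higher specific activity, because extra LPC may change the answer.

3. Sample over 15 minutes at 30 °C. Include doses of 0.5, 1, 2 and 5 times E, since evidence for the shift is thin and its threshold is unknown.

4. Sum the PC and diacylglycerol peaks as T, in dpm, because labelled diacylglycerol probably comes from new PC. With free fatty acid as H, the transacylated share is T/(T + H).

5. Multiply the stock specific activity by A/(A + E) to obtain S. PC formed is approximately T/(2S), provided both LPC sources mix and react alike. Using the stock value would roughly halve your answer.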